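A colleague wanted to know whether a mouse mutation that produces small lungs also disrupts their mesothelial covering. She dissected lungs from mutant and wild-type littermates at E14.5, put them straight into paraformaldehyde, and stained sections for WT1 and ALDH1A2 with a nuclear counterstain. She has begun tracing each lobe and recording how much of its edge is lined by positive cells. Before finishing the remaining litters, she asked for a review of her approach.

These lungs went directly from the embryo into fixative, and that makes her choice of markers sound. WT1 and ALDH1A2 can stop outlining the mesothelium in lungs explanted around E12.5 and grown for about a week at an air-liquid interface, even without any treatment. In that material, a missing outline cannot be counted as a defect. Her tissue was never cultured, and both proteins mark the mesothelium at E14.5, so she should carry on with the usual measurement.

1. Process and stain both genotypes together, including a section without primary antibodies to establish background.
2. Confirm that wild-type sections show nuclear WT1 and cytoplasmic ALDH1A2 in the outermost cell layer. If they do not, troubleshoot fixation, antigen retrieval and the antibodies before scoring.
3. Select comparable levels through the same lobes, image them with identical settings, and code the files to hide genotype.
4. Trace the surface using the counterstain, so that marker brightness does not influence which stretches are measured. Exclude folds, tears and cut edges by the same rule in both groups.
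5. Calculate percentage coverage as 100 times the length lined by positive cells, divided by the total intact length examined. Because WT1 is nuclear, do not count the ordinary spaces between neighboring nuclei as gaps.
6. Combine sections into one value per embryo, then compare genotypes while accounting for litter.

A reproducible reduction in the mutants would be evidence of an abnormal mesothelium. As with any marker stain, she should inspect the negative stretches at high magnification before deciding whether cells are missing or have merely lost expression. Her approach needs no redesign, and she can finish the remaining litters.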